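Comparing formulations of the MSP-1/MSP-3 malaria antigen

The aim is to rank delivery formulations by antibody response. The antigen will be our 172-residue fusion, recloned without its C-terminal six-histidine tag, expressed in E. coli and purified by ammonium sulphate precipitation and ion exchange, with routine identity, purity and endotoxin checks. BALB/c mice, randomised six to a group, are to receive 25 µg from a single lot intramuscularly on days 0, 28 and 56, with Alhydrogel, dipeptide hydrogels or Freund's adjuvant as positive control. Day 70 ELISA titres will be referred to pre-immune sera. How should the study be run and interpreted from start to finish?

Your ranking depends on the ELISA measuring antibody to the malaria sequences equally well in every group. With the histidine tag removed, anti-tag antibodies cannot contribute. Residual E. coli proteins could still register if you immunise and coat with the same preparation, but they would have to account for much of the titre to reorder the groups. That is unlikely with a lot that passes your purity checks, and low endotoxin at an identical dose is similarly unlikely to decide the result.

Folding also deserves a thought, since the C-terminal region of MSP-1, if that is your fragment, has disulphide-dependent epitopes. Losing a short terminal tag is unlikely to disturb them, and a single lot gives every formulation the same starting material. Reduced and non-reduced gels during your identity checks will reveal any substantial disulphide-linked aggregation.

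You can run the study as planned. Collect pre-immune sera, prepare each formulation consistently, and confirm adsorption to Alhydrogel in a low-phosphate buffer and incorporation into the hydrogels. Give 25 µg in equal volumes on days 0, 28 and 56. Use complete Freund's only for priming and incomplete for boosts, with specific welfare approval for the intramuscular route. An antigen-only group is needed only if you also want to measure how much each formulation adds. On day 70, titrate each serum against the tag-free antigen with a secondary that detects all IgG subclasses, a shared reference serum on each plate and a cutoff set from the pre-immune sera. Compare log titres and report geometric means and fold differences with intervals. A strong Freund's response confirms that the antigen and assay worked. Six mice per group should resolve differences of severalfold, while formulations within roughly twofold will probably remain tied. The result is a valid ranking by binding antibody two weeks after the last boost, with protection and durability remaining separate questions.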